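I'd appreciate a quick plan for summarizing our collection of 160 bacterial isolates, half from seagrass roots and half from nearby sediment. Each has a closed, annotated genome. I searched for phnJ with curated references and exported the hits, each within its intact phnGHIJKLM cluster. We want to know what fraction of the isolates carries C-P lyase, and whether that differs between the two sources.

You can count the phnJ-positive isolates and use that number directly. A single marker becomes unreliable when its abundance comes from short metagenomic reads, because a fragment of 30–40 amino acids may belong to a protein with another function. Your hits are whole genes in closed genomes, sitting beside their required partners, so that ambiguity is absent.

Score each isolate once as positive or negative, even if it has two clusters. Divide the positives by 80 for each source and by 160 overall, and give a binomial confidence interval, such as the Wilson interval, for each proportion. You need no adjustment for gene length or sequencing depth.

Compare roots with sediment using Fisher's exact test, provided the isolates are independent. If several are clones or came from the same plant or core, account for that grouping.

Describe the result as the fraction of your cultured isolates with the genetic potential for C-P lyase activity. Growth with a phosphonate as the sole phosphorus source would be a sensible follow-up.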